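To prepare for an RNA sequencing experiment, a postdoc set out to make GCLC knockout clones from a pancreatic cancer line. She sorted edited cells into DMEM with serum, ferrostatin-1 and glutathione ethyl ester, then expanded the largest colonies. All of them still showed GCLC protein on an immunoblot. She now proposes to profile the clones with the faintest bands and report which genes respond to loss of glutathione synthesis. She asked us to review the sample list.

These samples cannot show the response to complete GCLC loss, and the medium probably selected against the clones she needs. Apoptosis is the main fate of null pancreatic cancer cells, so guarding against ferroptosis is unlikely to save them. The ethyl ester is not a dependable way to replace their glutathione either.

She should sort again into 3 mM reduced glutathione, dissolved fresh at 0.92 mg per mL of medium, plus 100 µM β-mercaptoethanol, a 1:550 dilution of 55 mM stock. Both must stay throughout expansion, since glutathione by itself sustains short-term growth while yielding very few colonies. She should retain the small latecomers and establish their genotype by sequencing and immunoblotting.

For RNA collection, parental cells need identical supplements. The knockouts should remain glutathione-depleted in this medium, so she can profile them without triggering death by withdrawal.

The evidence covers only two lines, and other labs' results conflict. Before committing samples, she should plate 1,000–3,000 knockout cells per 60 mm dish in the old and new media and compare colonies after 10 and 17 days.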